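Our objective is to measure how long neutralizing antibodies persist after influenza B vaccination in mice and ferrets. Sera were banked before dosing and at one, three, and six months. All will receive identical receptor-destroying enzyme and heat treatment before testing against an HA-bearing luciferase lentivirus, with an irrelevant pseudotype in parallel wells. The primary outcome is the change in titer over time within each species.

The irrelevant pseudotype will be selected separately for each species. We will begin with VSV-G for mice, where either candidate is reasonable, and RdPro, a modified feline RD114 envelope, for ferrets. Using VSV-G throughout could wrongly disqualify ferret samples, which can neutralize it despite pretreatment and without any VSV exposure.

Before the main run, several naive and vaccinated sera per species will be tested against both candidates at every planned dilution, using the study's cells and backbone. Percent infectivity will be 100 times the background-subtracted signal with serum, divided by the background-subtracted signal without it. A candidate must remain near 100% without a dose response, with tolerance set from serum-free replicates. Acceptance criteria will then be locked.

A decline confined to VSV-G will not invalidate a titer, provided that RdPro is level and naive serum spares the HA virus. A decline in both candidates will prompt checks for cytotoxicity or general inhibition.

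The ferret effect is only lightly documented, so we assume no particular magnitude and will hold RdPro to the same test.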